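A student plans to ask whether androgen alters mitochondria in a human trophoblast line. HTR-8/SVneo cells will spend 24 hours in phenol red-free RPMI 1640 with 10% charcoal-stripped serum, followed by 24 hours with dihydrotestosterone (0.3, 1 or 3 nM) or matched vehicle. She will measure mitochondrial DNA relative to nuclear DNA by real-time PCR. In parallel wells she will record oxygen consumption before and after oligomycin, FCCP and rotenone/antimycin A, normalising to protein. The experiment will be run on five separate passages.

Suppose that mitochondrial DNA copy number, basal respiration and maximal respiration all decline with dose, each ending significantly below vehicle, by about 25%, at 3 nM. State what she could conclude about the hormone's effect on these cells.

My first thought is whether sick or dying cells could produce this pattern. Simple cell loss would lower oxygen consumption per well, but she divides respiration by protein and mitochondrial DNA by nuclear DNA, so having fewer cells largely cancels. To get a 25% fall, I would need something like a quarter of the attached cells to have stopped respiring and lost their mitochondrial DNA while keeping their protein and nuclei, or else substantial injury throughout the culture. That seems unlikely after a day with 0.3 to 3 nM dihydrotestosterone. These concentrations are around those that occupy the androgen receptor, and roughly a thousandfold or more below those at which steroids tend to be nonspecifically toxic. The vehicle is matched, and both groups experience the stripped serum. Her protein readings will also reveal any substantial cell loss.

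Next I wonder whether the denominators could have moved. The hormone might increase protein per cell, lowering normalised respiration without changing the mitochondria. But that would take about a third more protein, and it would not explain the fall in mitochondrial relative to nuclear DNA. A cell cycle shift could nudge that ratio, but it would need to be very large to explain 25%. With two differently normalised measurements falling together with dose, a real reduction is the simpler explanation.

I think she can conclude that 24 hours of dihydrotestosterone dose-dependently lowers mitochondrial DNA copy number and basal and maximal respiration in HTR-8/SVneo cells, by about 25% at 3 nM. The similar declines fit a reduction in mitochondrial content, without requiring each mitochondrion to work less well. Whether this reflects less biogenesis or more removal, whether it requires the androgen receptor, and whether it occurs in primary trophoblast are follow-up questions.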